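A marker earns its reputation among a limited set of alternatives, and elsewhere it may label things nobody examined. Smooth muscle actin identifies activated fibroblasts in injured mammalian hearts. Yet when a metalloproteinase inhibitor blocks regeneration in surgically injured zebrafish hearts, the extra actin-positive cells lack a fibroblast reporter. Trusting the stain credits fibroblasts with another population's response.

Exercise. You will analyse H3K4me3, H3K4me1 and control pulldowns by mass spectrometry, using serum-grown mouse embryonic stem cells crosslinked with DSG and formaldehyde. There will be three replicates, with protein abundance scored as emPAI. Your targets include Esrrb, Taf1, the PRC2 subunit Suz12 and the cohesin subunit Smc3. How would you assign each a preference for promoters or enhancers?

Solution. Any assignment here rests on a marker's reputation. H3K4me1 suggests "enhancer" as actin suggests "fibroblast", but it also occurs in the broad regions around repressed promoters, where it and H3K4me3 are similarly scarce. Polycomb proteins, including Suz12, spread across those regions. Their two scores come out close, and in these cells PRC2 happens to lean toward H3K4me1. Taking the higher score would put Suz12 at enhancers.

A pulldown reports the marks on all the chromatin a protein occupies, whatever its peaks are called. Average the replicates, keep proteins at least fivefold above control, and make provisional calls: promoter where H3K4me3 wins, enhancer where H3K4me1 does. Write the ratio beside each, and mark near ties as ambiguous. Then flag every PRC1 and PRC2 subunit by name as unreliable. If Suz12 falls on the enhancer side, enter it as "possible binding around repressed promoters".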